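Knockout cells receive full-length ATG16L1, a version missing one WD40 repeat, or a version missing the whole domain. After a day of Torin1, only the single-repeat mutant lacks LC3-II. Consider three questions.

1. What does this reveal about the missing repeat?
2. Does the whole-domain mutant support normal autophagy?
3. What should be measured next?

1. A quick reading would wrongly give that repeat its own essential role. The larger deletion lacks it too, which implicates the broken propeller. Such remnants can prevent FIP200 binding although its site persists.
2. It may not. One late, stimulated sample can miss hours of delay and suppressed basal degradation.
3. Using expression-matched lines, measure LC3-II with bafilomycin minus without at intervals from 0 to 24 hours. Compare untreated long-lived protein turnover directly, and test FIP200 binding. Results differ between laboratories, so confirm each defect yourself.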